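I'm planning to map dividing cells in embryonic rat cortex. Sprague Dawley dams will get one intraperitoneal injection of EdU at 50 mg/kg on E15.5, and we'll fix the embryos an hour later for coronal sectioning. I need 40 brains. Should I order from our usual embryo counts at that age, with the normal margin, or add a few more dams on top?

**Best answer**

You're using untreated pregnancies to predict the yield of treated ones. That fails when a treatment has the strength and the time to kill some of what you hope to collect.

With EdU, this is a real concern for dams that carry to term. A single injection above about 25 mg/kg can reduce the number born, probably because cells that incorporate it are damaged over later divisions. Colony averages then promise too many pups, and the first response is to drop to 10 to 25 mg/kg.

Your embryos, however, will be fixed after an hour. That is a small part of one cortical cell cycle, leaving no time for successive divisions, let alone for an embryo to die and be resorbed. Those present at injection will be there at dissection.

Keep your dose, and order for 40 brains from your usual counts and margin.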